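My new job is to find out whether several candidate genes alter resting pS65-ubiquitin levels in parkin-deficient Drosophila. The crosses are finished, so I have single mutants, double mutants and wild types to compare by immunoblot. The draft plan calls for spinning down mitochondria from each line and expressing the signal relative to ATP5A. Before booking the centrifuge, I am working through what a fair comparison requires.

What has to reach the gel? It is mostly ubiquitin on damaged, often huge mitochondria in muscle. A spin schedule designed for normal organelles may drop those with the debris or leave their fragments floating. That explanation is unproven, but crude fractions do miss much of the parkin-null accumulation. I would be hunting for modifiers of an effect I had largely removed. Dividing by ATP5A cannot repair this, since it mainly reports the healthier organelles.

So I am changing the plan to whole-animal extracts. Flies of one age and sex will go straight into chilled RIPA with protease and phosphatase inhibitors. I will bead-beat them, allow 10 minutes on ice, and clarify twice at 21,000 × g, for 5 and then 10 minutes. I will run 30 µg per lane and divide by total-protein stain, with a USP2-digested aliquot to establish specificity.

The double mutants might each fractionate differently. Should we need fractions later, every genotype must first have all its pellets and supernatants compared with its total extract.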